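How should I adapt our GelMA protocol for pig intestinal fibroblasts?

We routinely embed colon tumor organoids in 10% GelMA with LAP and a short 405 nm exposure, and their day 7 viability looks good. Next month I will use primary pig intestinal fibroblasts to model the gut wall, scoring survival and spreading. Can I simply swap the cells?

Possibly, but illuminated LAP can kill pancreatic stellate cells under conditions organoids tolerate, probably through radicals. Your fibroblasts may share that weakness.

Incubate them in medium with 5 mM neutralized N-acetylcysteine for two hours at 37 °C, wash three times with PBS, then harvest and embed immediately. Keep the antioxidant out of the gel, where it can hamper crosslinking. Stellate cells gain partial protection and form networks within a week. For your cells this is an extrapolation, so include untreated controls and stain for viability, since cells that never spread may be dying.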